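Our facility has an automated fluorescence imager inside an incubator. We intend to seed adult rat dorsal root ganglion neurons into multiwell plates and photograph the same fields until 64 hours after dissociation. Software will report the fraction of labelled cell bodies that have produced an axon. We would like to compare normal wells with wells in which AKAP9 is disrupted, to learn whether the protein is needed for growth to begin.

The usual choice is the Golgi-displacing AKAP9 fragment, but it reduces long-term viability, and the software may count dying cells as axonless neurons.

To see the consequence, let s be the fraction remaining viable and p the probability that a viable neuron initiates. If dying cells never sprout, the reported fraction is s × p. Halving survival therefore looks exactly like halving initiation. Excluding dead cells does not fully repair this, because survivors may express little fragment. An incubator-based instrument cannot remove harm caused by the construct.

Measuring p requires a perturbation that preserves s and acts soon enough. CRISPR knockout delivered before plating lowers AKAP9 by 48 hours in these neurons and blocks initiation through 64 hours.

Nucleofect membrane GFP with BFP-marked Cas9 targeting AKAP9, using 0.5–1 µg of each, and include non-targeting wells. Image every 10–20 minutes from 24 hours. For each rat, divide initiating double-positive neurons by viable, initially axonless double-positive neurons, and compare deaths separately. Evidence for depletion is limited, so stain spare wells at 48 hours. Keep the fragment for 24–36-hour assays.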